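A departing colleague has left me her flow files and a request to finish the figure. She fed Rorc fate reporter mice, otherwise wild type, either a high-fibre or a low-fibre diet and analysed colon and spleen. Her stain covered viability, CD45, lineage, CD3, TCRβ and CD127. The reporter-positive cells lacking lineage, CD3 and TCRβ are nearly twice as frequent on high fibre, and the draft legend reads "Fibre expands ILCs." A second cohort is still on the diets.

Before I keep that legend, I need to know how much of her gate is T cells, and these files cannot tell me because they lack CD5. The reporter also labels the far more numerous αβ T cells, some of which turn down CD3 and TCRβ together. They can account for roughly 40–80% of a gate like hers, which is enough to produce the whole diet effect. CD127 does not help, since both populations express it.

For the second cohort I will add CD5 on a separate detector, because receptor-low T cells retain it. Within her live, single-cell gate, I will draw the CD5 cutoff from a fluorescence-minus-one tube and the T cells in the same sample. Only cells below it will count as ILCs. For each mouse and organ, I will multiply the apparent frequency by (1 − f), where f is the CD5-positive fraction, and then compare diets. The CD5 plot goes in the figure.

I cannot rescue her cohort with someone else's f. I will label that population by its markers and say that it may contain many T cells.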